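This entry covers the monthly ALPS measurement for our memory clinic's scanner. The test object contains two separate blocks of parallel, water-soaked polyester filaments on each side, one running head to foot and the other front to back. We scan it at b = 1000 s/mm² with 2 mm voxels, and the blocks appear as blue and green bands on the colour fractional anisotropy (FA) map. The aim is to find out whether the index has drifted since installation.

Each block holds parallel filaments, and none runs left to right. In a brain, a minority of left–right fibres can raise Dxx while leaving colour and FA looking normal, which is why regions there are placed after blacking out voxels with an eigenvalue ratio λ2/λ3 above about 1.8. This object has no such fibres, so ordinary placement is correct.

1. Align the object with the scanner axes, because rotation mixes diffusion along the filaments into the transverse measurements.
2. Let it reach room temperature and log the reading, because diffusivity depends on temperature.
3. On the standard colour map, centre a 2 × 2 voxel region in each band. Stay clear of the edges, where surrounding water contributes signal.
4. Compute (Dxx,blue + Dxx,green) / (Dyy,blue + Dzz,green) for each side. Expect a value near 1, since diffusion across evenly packed filaments is similar in both transverse directions.
5. Compare the result with the installation record. Reposition and rescan before reporting drift, because a setup error can mimic it.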